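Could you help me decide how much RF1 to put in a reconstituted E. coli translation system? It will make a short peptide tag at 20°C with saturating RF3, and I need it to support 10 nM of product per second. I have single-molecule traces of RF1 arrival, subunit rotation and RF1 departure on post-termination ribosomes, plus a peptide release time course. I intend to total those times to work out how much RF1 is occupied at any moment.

Traces like yours arise when RF1 revisits ribosomes that have already terminated and become activated for rotation. During production, however, every peptide comes from a fresh termination, and RF1 sits through a slow activation step that RF3 cannot hasten. At 20°C, expect roughly 30 s before rotation for very short peptides, or 15 s for 13 residues. Release explains only about 0.5 s, so your total could understate the RF1 requirement tenfold.

1. Prepare complexes carrying your tag as peptidyl-tRNA. Peptide length matters, and these estimates rest on short peptides and one stop codon.
2. At 20°C with saturating RF3, time the first RF1 binding through rotation to departure. Use six-minute movies at 10 frames per second and dyes lasting about 300 s, since bleaching hides long waits.
3. Check the cycle time in bulk with excess termination complexes, dividing active RF1 by the initial peptide release rate.
4. Calculate occupied RF1 as production rate multiplied by cycle time.

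A 30 s cycle would tie up 300 nM active RF1 at your target rate. Supply additional free RF1 to keep binding fast.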